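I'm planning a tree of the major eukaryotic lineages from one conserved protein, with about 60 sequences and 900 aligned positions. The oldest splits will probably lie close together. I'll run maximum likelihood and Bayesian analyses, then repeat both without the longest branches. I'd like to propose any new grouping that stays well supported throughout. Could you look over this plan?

Add one requirement: a new grouping needs corroboration from outside this gene. In eukaryotic trees of the polymerase subunit RPB1, some of the slowest sequences form an unexpected clade that has strong support under both your methods and persists once long branches are gone. Your protein could do likewise and pass every test you list.

For each surprise, look for the same group in other genes where its members aren't unusually slow, and for shared indels or intron positions. Markers within your own gene can't exclude lateral transfer, and finding none counts only weakly against the group.

Also check whether membership follows rate. Keep each lineage's shortest-branched sequence and count its unique substitutions at otherwise invariant columns. Include one suspect member at a time, since relatives hide each other's changes, and treat close counts as ties. If all members rank among the slowest, distrust the support values, although the clade could still be real. If they don't, you still need the outside evidence.

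Propose the groups that are corroborated, and report the others as unresolved by this protein.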